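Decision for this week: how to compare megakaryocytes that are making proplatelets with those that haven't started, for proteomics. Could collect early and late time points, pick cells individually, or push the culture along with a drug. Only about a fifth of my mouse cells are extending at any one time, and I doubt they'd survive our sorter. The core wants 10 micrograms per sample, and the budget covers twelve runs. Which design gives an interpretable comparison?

I'd use paired early and late samples, with a drug arm to help separate extension from culture age. Picking is the cleanest comparison, but 10 micrograms means thousands of cells per sample.

Split each of four independent, BSA gradient-enriched preps three ways:

1. Collect early, about two hours after plating, before extensions appear.
2. Collect at peak extension, often 18 to 24 hours, with vehicle.
3. Collect at the same late time with 10 µM Y-27632, after confirming that it clearly increases extension.

Prioritize proteins that change with time and move further with the drug, including prep as a blocking factor. Expect diluted effects: a twofold rise in a fifth of the cells appears as 1.2-fold overall. The drug also has effects of its own, so validate hits by staining round and extending cells in the same untreated well. Withdrawing serum after enrichment can also increase extension, but starvation reshapes the proteome, so it's a second choice for that arm. Results vary between labs, so you'd need to test it against complete medium first.

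Pilot the protein yield with about 50,000 cells per sample. Photograph wells for scoring, collect the medium too, spin at about 1,000 g to retain proplatelets, and wash three times in PBS to remove albumin. If the drug does little, run six early and late pairs instead.

Before committing, ask whether the core offers a low-input workflow. If 100 to 200 cells would suffice, switch to picking round and extending cells from the same dishes across six preps.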